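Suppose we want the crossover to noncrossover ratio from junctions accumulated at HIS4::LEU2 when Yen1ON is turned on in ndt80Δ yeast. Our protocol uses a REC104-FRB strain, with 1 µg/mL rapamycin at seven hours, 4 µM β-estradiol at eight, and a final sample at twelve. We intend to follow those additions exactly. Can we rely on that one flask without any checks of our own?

Start from what the blot counts. For either product, the gain between eight and twelve hours is

gain = J + B + X.

Here J is what induction yields from accumulated junctions, B is what forms without induction, and X is any change in induced yield that depends on continuing double-strand breaks.

Subtracting an uninduced control removes B but leaves X. That term matters, since Yen1ON products favor crossovers while breaks continue and are roughly even after they stop.

Rapamycin stops new breaks in this strain, bringing them near background in about an hour. This largely removes both B and X, so

crossover gain / noncrossover gain ≈ J(crossovers) / J(noncrossovers).

The method works, but the equation requires successful shutdown in your culture, which one induced flask cannot show. A rapamycin-only flask must plateau. To see whether any bias depends on breaks, you also need induced and uninduced DMSO flasks, whose difference gives J + X for each product.

Split at seven hours, split again at eight, and confirm the plateau before accepting the ratio.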